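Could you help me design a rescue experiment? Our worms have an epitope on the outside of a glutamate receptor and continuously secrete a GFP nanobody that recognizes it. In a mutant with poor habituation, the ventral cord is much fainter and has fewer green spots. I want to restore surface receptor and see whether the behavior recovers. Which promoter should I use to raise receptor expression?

Hold off on the promoter, because surface receptor may already be normal or high. Nanobody enters with the receptor and can keep glowing inside, so weak endocytosis could explain your faint cord. Overexpression might then worsen the defect.

First compare summed spot fluorescence with diffuse fluorescence in wild type. Since spots could be synaptic clusters, check them against RAB-7, AP-2 and a synaptic marker. If endosomes supply most of the light, investigate uptake. Raise expression only if a surface-selective readout, such as an endogenous extracellular pHluorin tag, confirms a shortage.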